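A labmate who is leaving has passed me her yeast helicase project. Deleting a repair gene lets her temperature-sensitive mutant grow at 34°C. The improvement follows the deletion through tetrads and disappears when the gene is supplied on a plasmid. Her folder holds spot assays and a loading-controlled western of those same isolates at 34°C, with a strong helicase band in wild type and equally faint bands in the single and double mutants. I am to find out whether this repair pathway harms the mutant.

The natural first move is to repeat the spotting and knock out another member of the pathway, and here that is right. I would hold off if the doubles might have recovered their helicase. Unstable proteins can come back, sometimes through suppressors selected in several isolates, and then good growth says nothing about living with a shortage. But her western covers the scored isolates at the restrictive temperature, and they are as depleted as the single mutant. These cells really are growing better with little helicase. Her tetrads and plasmid test also tie the effect to the deletion.

I will therefore choose a second gene with no major job outside this pathway, cross its deletion to the helicase mutant, and dissect at 25°C. Then I will spot matched dilutions of all four genotypes at 25°C and 34°C beside her strains. If the new deletion rescues in the same way, I will propose that the pathway is harmful when helicase is scarce. Otherwise, I will limit the claim to her gene.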